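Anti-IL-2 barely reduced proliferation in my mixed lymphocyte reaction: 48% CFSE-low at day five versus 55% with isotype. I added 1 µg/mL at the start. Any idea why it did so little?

Most likely you used too little antibody. Activated T cells keep making IL-2, and their high-affinity receptors compete well for it. Try 10 and 20 µg/mL at setup and again on day two or three, with matched isotype.

Alternatively, your antibody may neutralize poorly. Check that it's a neutralizing clone for your species, then test it on T cell blasts given recombinant IL-2. If it fails there, replace it. If it works, still set the dose in the MLR itself, since IL-2 secreted beside responding cells may be harder to neutralize than IL-2 premixed with antibody.

Some proliferation is also IL-2 independent, supported by costimulation and cytokines such as IL-15. Add anti-CD25 (basiliximab for human cells, 10 µg/mL) alongside anti-IL-2, and whatever persists is probably independent. CTLA-4-Ig makes a good positive control for inhibition.

Meanwhile, compare division peaks in your existing data, since percent CFSE-low can hide cells completing fewer divisions.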